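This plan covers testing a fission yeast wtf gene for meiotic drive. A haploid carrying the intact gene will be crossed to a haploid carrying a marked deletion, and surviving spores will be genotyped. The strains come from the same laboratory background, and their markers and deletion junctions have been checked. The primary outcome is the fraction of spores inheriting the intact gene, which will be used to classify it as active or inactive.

A hasty reading of 50% transmission could label a working driver inactive. Gene conversion in an earlier cross can give a paralog part of the driver's sequence, turning it into an antidote even in supposedly isogenic stocks. How often this happens is unknown, so we will check the parents before mating.

1. Rank the other wtf genes by protein similarity to the target's poison. Prioritize close antidote-only paralogs, including imperfect matches.
2. Amplify the target locus and each candidate from both actual parents with unique flanking primers. Sanger-sequence the whole genes, since band sizes miss substitutions and short reads can map to the wrong copy.
3. Align each allele to its reference, the other parent's allele and the driver. Examine the last exon, repeat counts and C-terminal residues for copied tracts.
4. If a suspect appears, use another verified stock or delete that locus in both parents. Confirm suppression by comparing crosses with and without it.

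If drive is still absent, we will test one integrated copy against an empty vector in a divergent isolate before declaring inactivity.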